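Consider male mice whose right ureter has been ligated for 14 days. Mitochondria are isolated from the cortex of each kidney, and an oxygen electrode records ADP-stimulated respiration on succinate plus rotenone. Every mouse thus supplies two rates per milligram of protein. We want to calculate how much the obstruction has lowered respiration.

Start with what produces each rate. Let S be the mean after surgery without ligation. The obstructed kidney loses an amount a. The contralateral kidney, exposed to extra filtration and the injured animal's circulation, loses b:

O = S − a, and C = S − b.

Subtraction gives O − C = b − a. This equals the desired effect, −a, only if b is zero. Yet by day 14, b can approach half of S on succinate, although evidence for that size is narrow. A difference near zero therefore fits two healthy kidneys or two impaired ones. If compensation raises an endpoint contralaterally, b is negative and the apparent loss grows.

Two equations cannot fix three unknowns, however precise the rates, so S must be measured. Sham-operate mice concurrently and assay all three kidney groups together at equal protein. Then calculate a = S − O, b = S − C and the within-mouse difference, with confidence intervals. C can stand in for S only when the interval for b excludes a meaningful change, and each endpoint requires that test afresh.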